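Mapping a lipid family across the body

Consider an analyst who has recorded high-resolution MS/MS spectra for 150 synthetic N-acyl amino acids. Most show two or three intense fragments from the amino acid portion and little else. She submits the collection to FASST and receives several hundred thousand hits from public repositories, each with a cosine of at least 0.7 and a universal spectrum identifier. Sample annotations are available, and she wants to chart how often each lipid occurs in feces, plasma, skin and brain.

These spectra rest on a few shared fragments, which makes them easy to imitate. FASST scores simplified spectra, so an unrelated scan may match once its conflicting peaks are gone. Counts can be inflated as much as tenfold, far beyond what inspecting a few mirror plots can repair. The size is poorly established across compound classes and must be measured each time.

The analyst should therefore retrieve the original spectrum for every hit, setting aside any that are unavailable. She pairs peaks one-to-one within 0.02 Da and computes

cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²),

where a and b are consistently scaled intensities. Only paired peaks enter the numerator, but all peaks enter the denominator. She retains scores above 0.7 with at least three matched ions, reviews two-ion spectra manually, and records survival for each lipid.

Searching her standards against established libraries then reveals which also match isomers or different structures. Only afterward does she attach annotations, count samples and check for instrument effects. The resulting assignments remain putative until confirmed with standards.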